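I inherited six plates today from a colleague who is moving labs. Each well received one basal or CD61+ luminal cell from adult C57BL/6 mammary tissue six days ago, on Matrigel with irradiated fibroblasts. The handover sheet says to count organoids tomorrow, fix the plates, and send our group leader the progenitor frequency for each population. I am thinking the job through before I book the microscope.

An organoid gets counted when a cell both founds a clone and expands it enough to catch my eye. Basal clones usually get that big, but only about half of productive luminal clones do. I could end up reporting a growth difference as a frequency difference.

So I must not fix these plates. After scoring, I will take each well through dispase and trypsin, including all those I marked empty, and give it its own adherent colony culture. I need irradiated fibroblasts and colony medium with serum and EGF, plus 10 µM Y-27632 and 5% oxygen so that basal colonies get a fair chance. Only large clones will be diluted.

After 6–7 days, I will divide wells yielding epithelial colonies by wells assayed. A single colony might just be the original cell, so I will try a stricter threshold too.

My group leader will get that frequency and, separately, the median and spread of colonies per positive clone, corrected for dilution. I will also tabulate how many productive wells my eyes missed in each population.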